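A protein chemist would naturally assume that enriching a protein strengthens the signal from all its parts. But versican from diseased aorta is captured by its charged sugar chains. Cleaved ends lacking those chains leave the column early, so their signal falls in the supposedly enriched sample.

Something similar can happen when a labeled membrane complex is partly digested and spun through a gradient. The main peak looks normal, yet a heavily labeled piece can stay near the top, possibly loosened by detergent. In both cases, the favored fraction misrepresents the starting material.

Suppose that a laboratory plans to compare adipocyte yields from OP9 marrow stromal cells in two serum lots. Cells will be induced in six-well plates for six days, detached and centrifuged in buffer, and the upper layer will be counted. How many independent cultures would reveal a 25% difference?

This plan also lets one fraction speak for everything, and replication cannot restore what is excluded every time. The upper layer is the chosen peak, and the pellet is the neglected remainder. Both lots could give counts near zero and be declared equally poor.

Where cultured adipocytes go has to be learned for each culture, because the reason for the differences is unknown. Human marrow stromal and C3H10T1/2 cultures can produce floating cells. For day-six OP9, expect a pellet spanning all stages, about 7–40 µm, with many cells above 35 µm.

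Before choosing a sample size, run a pilot that checks both fractions against an unspun aliquot. If purification is needed, harvest and wash any floating layer, or gently size-sort pelleted cells. Base the replicate calculation on the variation in whole-sample adipocyte counts, scored by diameter and droplet morphology.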